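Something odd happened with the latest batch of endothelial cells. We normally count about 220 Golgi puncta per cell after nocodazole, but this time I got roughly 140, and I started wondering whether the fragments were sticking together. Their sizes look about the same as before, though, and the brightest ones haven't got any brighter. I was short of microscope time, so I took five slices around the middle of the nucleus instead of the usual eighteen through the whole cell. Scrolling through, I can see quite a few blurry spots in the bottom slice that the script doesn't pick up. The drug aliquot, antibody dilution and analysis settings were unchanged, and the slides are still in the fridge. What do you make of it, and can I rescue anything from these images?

The five slices almost certainly missed part of each cell. Mini-stacks scatter through the thin cytoplasm below the middle of the nucleus, and your blurry spots are probably those, out of focus. Clumping should have made puncta larger or brighter.

To check, cut a few old stacks down to the equivalent five slices and rerun the script. A count near 140 would confirm it.

You can still use these images for the size and brightness of puncta fully inside the imaged volume. Don't scale up the counts or lower the threshold, because the missing fraction varies with cell shape.

For whole-cell counts, reimage the slides soon, from just below the coverslip surface to above the cell, at your usual spacing. If time is tight, take fewer cells at full depth.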